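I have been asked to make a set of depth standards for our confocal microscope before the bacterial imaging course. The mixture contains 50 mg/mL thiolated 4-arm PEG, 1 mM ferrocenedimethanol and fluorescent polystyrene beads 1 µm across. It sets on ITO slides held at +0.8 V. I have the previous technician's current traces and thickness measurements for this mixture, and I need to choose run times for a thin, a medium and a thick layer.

The 1 mM figure makes me pause, because it would be a poor choice for trapping live E. coli. Those cells probably reduce the oxidized mediator before it reacts with thiols, so below roughly 2 mM a longer run adds charge and hardly any gel.

My particles are polystyrene, though. They are the size of bacteria but have no metabolism to divert the mediator, and gels containing inert beads can form even at 0.5 mM. I have no reason to change the recipe.

I will therefore set thickness by time in the ordinary way. I will integrate each existing trace to get Q = ∫I dt, plot thickness against Q, and pick three targets within the measured range. The matching traces will tell me how long to run each one. I will keep the potential, electrode area and wait after loading the same as before. After rinsing, I will confirm each depth with a confocal stack, using a contrasting label on about 0.1% of the PEG to locate the gel surface.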